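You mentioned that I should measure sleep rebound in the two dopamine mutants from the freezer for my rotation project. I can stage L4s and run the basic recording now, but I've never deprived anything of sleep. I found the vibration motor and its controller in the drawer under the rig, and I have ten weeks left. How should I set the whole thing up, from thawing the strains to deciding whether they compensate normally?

I'd deprive worms for 30 minutes early in L4 lethargus and compare their recovery with undisturbed siblings. Spend weeks one and two thawing both mutants and their wild-type parent, confirming genotypes and growing three well-fed generations at 20 °C. Check that the mutants were outcrossed, and start crossing now if not, since background variants can hide a sleep defect. Include a PCR in all three strains for fln-2(ot611), a possible suppressor present in some stocks.

Meanwhile, fix the motor firmly to the chamber holder and pilot on growing wild type through week four. Try one-second pulses every ten seconds, starting 30 minutes into lethargus, at the lowest strength that keeps worms moving. If they habituate, vary the intervals. Check for heating, discard shaken frames and record until lethargus ends. Establish wild-type rebound before adding mutants, falling back on brief blue light pulses if vibration fails.

In weeks five to eight, collect about 20 worms per strain and condition over at least four days, mixing genotypes in each run. Record controls separately, because vibration travels through the rig. Stage tightly and exclude worms that weren't yet in lethargus when pulses began.

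Use the last fortnight for analysis and repeats. Rebound is the quiescent fraction in the 30 minutes after deprivation minus that of controls at the same point in lethargus. Test the genotype by treatment interaction, including day, and call compensation normal only if the confidence interval excludes a meaningful deficit. Also compare sleep actually lost, since dopamine mutants can habituate faster and have less to recover. In the undisturbed recordings, check whether longer motion bouts are followed by longer sleep bouts, as this compensation can fail even when totals look normal.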